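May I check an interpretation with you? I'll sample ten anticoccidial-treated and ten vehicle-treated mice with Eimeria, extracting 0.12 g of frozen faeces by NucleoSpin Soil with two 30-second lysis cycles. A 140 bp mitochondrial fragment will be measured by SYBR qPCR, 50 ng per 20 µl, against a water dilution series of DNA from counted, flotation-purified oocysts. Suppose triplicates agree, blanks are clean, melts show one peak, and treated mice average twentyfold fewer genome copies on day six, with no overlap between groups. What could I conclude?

You could conclude that treatment substantially reduced faecal Eimeria DNA on day six, which is good evidence of anticoccidial activity. Complete separation with ten mice per group is convincing. I did wonder about the standards being in water, since faecal extracts can inhibit PCR. But twentyfold is over four cycles, and inhibitors would have to cause that delay selectively in treated mice, despite identical inhibitor-removing extraction and equal DNA input. That's implausible, and shared inhibition would leave the ratio largely intact. I'd report roughly 95% fewer genome copies per 50 ng of faecal DNA on that day, keeping those units because stages other than oocysts also contribute DNA.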